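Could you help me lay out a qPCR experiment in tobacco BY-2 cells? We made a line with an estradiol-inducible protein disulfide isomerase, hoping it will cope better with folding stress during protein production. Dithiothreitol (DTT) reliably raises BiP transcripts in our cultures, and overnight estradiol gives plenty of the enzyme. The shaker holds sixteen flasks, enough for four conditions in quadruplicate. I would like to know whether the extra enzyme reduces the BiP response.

Give all sixteen flasks DTT, dividing them among untransformed and transgenic cells, each pretreated with estradiol or solvent. Unstressed flasks can come later.

In Arabidopsis, estradiol itself can weaken unfolded protein response markers triggered by the metabolite MEcPP, without any estradiol-responsive construct or any fall in MEcPP. The evidence is narrow and may not extend to tobacco, but transgenic cells alone cannot separate such an effect from protection by your enzyme.

Compute Ct(reference) − Ct(BiP) per flask. The enzyme's effect is the estradiol-associated change in transgenic cells minus that in untransformed cells, tested as a two-way ANOVA interaction. Matching drops point to estradiol.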